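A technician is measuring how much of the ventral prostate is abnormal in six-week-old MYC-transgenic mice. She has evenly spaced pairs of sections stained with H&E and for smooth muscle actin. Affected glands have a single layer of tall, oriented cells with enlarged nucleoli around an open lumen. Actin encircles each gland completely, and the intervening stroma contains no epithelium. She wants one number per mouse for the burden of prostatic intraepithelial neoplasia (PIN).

Start with what produces the image. MYC enlarges the nuclei and nucleoli of cells lining existing glands, so H&E reveals which epithelium is affected. Later, cribriform glands can lose their muscle while still in situ, and separating them from carcinoma takes p63 or keratin 5. These glands are all single-layered and fully sheathed, with nothing outside them, so that ambiguity does not arise. The atypical epithelium can be scored directly as PIN.

Next, a randomly placed point hits a tissue component in proportion to its area, and area fractions across systematically sampled sections estimate volume fractions. She should therefore lay a randomly offset grid over each H&E section, count the points on PIN, and count those on any epithelium.

PIN burden = total points on PIN / total points on epithelium.

Lumens are excluded because their size varies with secretion. Summing before dividing keeps small sections from carrying too much weight. The result is one fraction per mouse, and her existing slides are enough to obtain it.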